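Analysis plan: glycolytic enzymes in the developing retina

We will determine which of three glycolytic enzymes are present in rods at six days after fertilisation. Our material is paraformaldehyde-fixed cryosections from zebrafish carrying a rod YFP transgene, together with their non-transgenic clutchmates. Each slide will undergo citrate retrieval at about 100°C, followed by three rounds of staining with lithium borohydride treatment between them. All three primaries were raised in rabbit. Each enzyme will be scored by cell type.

We will reserve the 488 channel for YFP in all three rounds and detect each enzyme in far-red. Although hot citrate can extinguish GFP, YFP may outlast retrieval and borohydride alike. Green detection could then make rods score positive for all three enzymes even if they contain none.

Because the evidence is qualitative and laboratories disagree, we will first photograph unstained transgenic sections before and after the full treatment, using our acquisition settings. Treated non-transgenic clutchmates will define background. The channel will be released only if YFP drops to that level. Otherwise, YFP will identify rods.

The weakest target will be stained first, with a secondary, and the others with directly conjugated primaries. We will test each dye's inactivation, image for carryover between rounds, and align the images on DAPI.

Rods will count as positive when a validated antibody gives far-red signal that is absent from no-primary sections of the same line. Any call resting solely on green fluorescence in transgenic rods, without demonstrated quenching, will be entered as undetermined.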